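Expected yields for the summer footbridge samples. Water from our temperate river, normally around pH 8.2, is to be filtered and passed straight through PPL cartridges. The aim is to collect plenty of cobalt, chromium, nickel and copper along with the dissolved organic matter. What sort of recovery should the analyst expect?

1. Expect low yields from untreated filtrate. Loading at pH 2 roughly doubles copper and nickel, quadruples cobalt and multiplies chromium by tens, although copper and cobalt still reach only about a tenth of their totals or less.
2. Compare replicates of one water at both pH values, with matching blanks, because gains differ by element.
3. Describe acidified results as PPL-extractable metal at pH 2, since extra yield is no proof of intact native complexes.
4. As quantity is the aim, adjust the filtrate to pH 2 with trace-metal-grade HCl before loading.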